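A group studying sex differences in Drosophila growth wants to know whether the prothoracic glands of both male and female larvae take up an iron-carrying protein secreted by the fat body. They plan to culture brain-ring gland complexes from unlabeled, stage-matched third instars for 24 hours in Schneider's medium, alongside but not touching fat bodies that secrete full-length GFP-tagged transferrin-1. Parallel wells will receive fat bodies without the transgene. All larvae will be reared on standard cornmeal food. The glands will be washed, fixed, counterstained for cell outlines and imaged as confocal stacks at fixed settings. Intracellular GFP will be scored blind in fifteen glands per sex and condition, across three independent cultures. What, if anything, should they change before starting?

The glands come from unlabeled larvae and never touch the fat bodies, so any GFP inside them must have crossed the medium. The question is simply whether that happens in both sexes, and the design looks able to answer it. Let us see how a carefully obtained picture could still fool us.

Green spots might be autofluorescence, especially in tissue cultured for a day. But the control glands spend that same day beside nontransgenic fat body and are scored blind at the same settings. Protein stuck to the gland's surface could also resemble uptake, but confocal stacks with cell outlines should distinguish the surface from the interior of these large cells.

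Could real uptake be missed? GFP dims in acidic compartments, although fixation and neutral buffer should largely relieve that, and the fat body keeps supplying fresh protein. Nor is there a clear reason to add iron, since these tissues come from normally fed animals. Stage matching limits developmental differences between the sexes, and fifteen glands across three cultures is reasonable for detecting uptake, though thin for comparing small differences in amount.

The strongest remaining worry is that the glands swallow GFP clipped from transferrin. That would require substantial cleavage, followed by enough uptake of the diluted tag to give a clear signal, and nothing here suggests an unstable fusion. The cells might instead drink the intact protein without using a specific receptor, but that would still be uptake. A secreted GFP control would become important if the group went on to claim selectivity, which is a further question, as is iron delivery.

I would run the experiment as planned, without changes. I am fairly confident that its controls are sufficient for the question asked. If intracellular signal exceeds the matching control in males and females across the three cultures, they can conclude that glands of both sexes take up the tagged protein in culture.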